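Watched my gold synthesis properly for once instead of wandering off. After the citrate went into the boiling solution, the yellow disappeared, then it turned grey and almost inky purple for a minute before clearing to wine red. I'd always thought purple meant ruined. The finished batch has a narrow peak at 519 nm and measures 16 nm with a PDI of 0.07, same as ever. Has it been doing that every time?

Yes, almost certainly. That's the normal colour sequence for a citrate gold synthesis, and the dark stage is brief enough to miss if you wander off.

1. The yellow fades as citrate reduces the gold(III) to colourless gold(I).
2. Grey appears as the first metallic gold forms.
3. The inky purple comes during early growth. Its exact origin is still debated, but it is often attributed to small particles temporarily clustering, which shifts their absorption to longer wavelengths.
4. Wine red takes over as the remaining gold is used up, leaving separate, citrate-stabilised spheres.

Purple means trouble when it persists at the end of the reaction, or when a finished red sol turns purple or blue, typically after meeting salt or dirty glassware. That kind of aggregation gives a broadened peak or a shoulder beyond about 600 nm, along with a larger size and PDI. Your narrow 519 nm peak, 16 nm diameter and PDI of 0.07 describe a good batch.

Carry on as you are, and add the colour sequence and rough timings to your protocol so that nobody following it throws away a good batch at the purple stage.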